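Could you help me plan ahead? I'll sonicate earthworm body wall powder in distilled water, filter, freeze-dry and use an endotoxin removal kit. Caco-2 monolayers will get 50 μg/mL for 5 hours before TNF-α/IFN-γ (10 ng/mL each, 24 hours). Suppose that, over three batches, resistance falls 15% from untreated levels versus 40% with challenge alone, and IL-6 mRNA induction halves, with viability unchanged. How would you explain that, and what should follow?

Your cells first spend five hours with a dilute mixture of worm proteins, peptides, sugars and salts. When the cytokines arrive, NF-κB and STAT1 signalling begins within minutes, and junctions loosen over the following hours. At 24 hours the cells are still under challenge and still viable, so you are measuring them in the state you care about.

Could something introduced during preparation be protecting them? Distilled water and freeze-drying leave no solvent behind, so the main candidates are buffer or ligand, often polymyxin, from the endotoxin kit. Even if the whole dose were sodium chloride, it would add less than 1 mM. Leached polymyxin could neutralize lipopolysaccharide, but your challenge contains none. A trace residue would have to be a potent inhibitor of cytokine responses to explain both readouts, which is unlikely.

I also considered whether earthworm proteases might digest the cytokines before the cells see them. If roughly 1% of the extract were active protease, that would be 0.5 μg/mL, against a large excess of inhibitors in ordinary serum-containing medium. With extract applied apically and cytokines basolaterally, they would barely meet. This becomes a serious possibility only if you mix them in serum-free medium, in which case you should wash out the extract before challenge.

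I would read your result as earthworm components dampening the inflammatory response and preserving the barrier, preventing about 60% of the resistance loss. Reduced NF-κB signalling and less junction opening through myosin light chain kinase make a reasonable working hypothesis. Next, confirm the barrier effect with FITC-dextran flux and ZO-1 and occludin staining, and run a dose series that includes extract alone, to see whether it tightens resting monolayers. Then measure secreted IL-6, p65 and STAT1 activation at about 30 to 60 minutes, and myosin light chain phosphorylation later. After that, heat treatment and size fractionation, with a water blank carried through the process, will start to narrow down the active material.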